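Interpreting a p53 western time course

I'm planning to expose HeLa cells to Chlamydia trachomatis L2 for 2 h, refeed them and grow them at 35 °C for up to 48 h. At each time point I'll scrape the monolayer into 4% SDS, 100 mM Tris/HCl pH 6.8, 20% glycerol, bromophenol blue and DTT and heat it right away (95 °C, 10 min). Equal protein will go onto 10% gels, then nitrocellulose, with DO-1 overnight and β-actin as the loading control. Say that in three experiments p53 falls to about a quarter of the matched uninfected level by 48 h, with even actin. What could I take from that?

A western reports the protein present when the cells were lysed, provided nothing degrades it afterwards. That condition deserves a thought with Chlamydia, because its protease CPAF stays active in mild lysis buffers and can digest host proteins in the tube. To produce your result that way, it would need time in an active state to remove three quarters of the p53. Scraping directly into 4% SDS with DTT and heating immediately to 95 °C denatures it rapidly, with no trypsinization, pelleting or incubation on ice, so loss during preparation is unlikely.

DO-1 recognizes an N-terminal epitope and detects full-length p53 well on denaturing blots. Bacteria contribute some of the total protein by 48 h, but even actin shows that you are comparing similar amounts of host material. The matched uninfected cultures account for time in culture and growth at 35 °C.

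You could therefore conclude that L2 infection reproducibly lowers steady-state full-length p53 in HeLa cells, by roughly 75% at 48 h, assuming the bands are within the linear range of detection. That is an average over the monolayer, and the earlier time points will show when the decline begins. It is also a reduction from an already low baseline, since HPV E6 continually targets p53 for degradation in these cells. Whether infection speeds degradation further or reduces synthesis is a separate question, but you can report the fall itself as a real change in the cells.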